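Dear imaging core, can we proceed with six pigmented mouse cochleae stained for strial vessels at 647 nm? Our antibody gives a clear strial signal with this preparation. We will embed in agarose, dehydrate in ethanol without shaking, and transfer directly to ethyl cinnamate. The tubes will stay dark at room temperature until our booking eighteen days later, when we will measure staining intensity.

Pigment hiding the vessels would be the common objection, but you already know that your signal is detectable.

We also examined the long soak, because chemicals can shift a specimen's native fluorescence and so distort the label's apparent strength. Tissue matrix in silk gels, for example, dims on meeting its crosslinking reagents, possibly through oxidation. The cochlear counterpart goes upward: after one to two weeks in dibenzyl ether, the stria gains unexplained fluorescence at 647 and especially 790 nm that can swamp staining.

That problem depends on storage in dibenzyl ether, which your samples never touch. In ethyl cinnamate, both signal and background hold steady for several weeks, comfortably covering your wait. Please clear all six together, keep them still and dark as proposed, and bring them on day eighteen.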